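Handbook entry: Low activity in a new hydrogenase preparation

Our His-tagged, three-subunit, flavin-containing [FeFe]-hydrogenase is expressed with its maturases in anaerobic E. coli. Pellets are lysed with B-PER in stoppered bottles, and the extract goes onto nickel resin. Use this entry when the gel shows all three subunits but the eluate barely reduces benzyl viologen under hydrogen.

Most people would troubleshoot maturation first, but detergent lysis can leave such complexes purifiable yet tens of times less active.

1. Resuspend fresh cells in nitrogen-saturated buffer with 1 mM DTT and 2 mM FMN, to guard against oxidation and flavin loss.
2. Sonicate below 10 °C, flushing pellet, suspension and extract with argon. These precautions can control oxygen without a glovebox.
3. Repurify and compare activity per milligram, since this advice rests on one enzyme.
4. Try buffers with and without fresh dithionite, resin permitting, because some hydrogenases reportedly decay faster without it.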